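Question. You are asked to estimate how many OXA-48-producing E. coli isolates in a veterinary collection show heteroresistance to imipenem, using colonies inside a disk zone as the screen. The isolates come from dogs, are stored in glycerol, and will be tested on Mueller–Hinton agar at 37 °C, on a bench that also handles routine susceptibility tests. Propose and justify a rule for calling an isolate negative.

Model answer. A negative call asserts that something rare has failed to appear, so it depends on how long one waits. When the wait is copied from abundant, vigorous responders, capable stragglers are counted as incapable. In vaccinated mice, killer T cells against a tumor self-antigen can keep increasing weeks after the antiviral response peaks, possibly because they start out rare. Screening at that peak can discard a useful antigen.

The bench's overnight routine is the counterpart of the antiviral peak. It fits the lawn, but could miss a few cells growing slowly under the drug, lowering the estimate.

With meropenem, OXA-48-like producers can have clear zones at 20 hours and colonies by 40. The same is plausible but unestablished for imipenem, so the rule should include a check. Measure and photograph zones at 18–20 hours, treating empty ones as undetermined, then reincubate to 40 hours. Because imipenem is unstable, keep a susceptible strain and an imipenem–avibactam disk for equally long. Clear zones on both would weigh against decay alone, and growth in the susceptible strain's zone calls for a repeat. Report an isolate as screen-negative only if it remains colony-free at 40 hours, and state that time.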